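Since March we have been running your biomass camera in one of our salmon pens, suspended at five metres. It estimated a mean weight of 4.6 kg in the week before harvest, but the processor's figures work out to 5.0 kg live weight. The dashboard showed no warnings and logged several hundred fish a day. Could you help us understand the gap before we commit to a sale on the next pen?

The likeliest explanation for the 8% gap is that the camera saw a smaller-than-average part of the population. Salmon sort by size with depth, and larger fish often swim deeper, so a camera fixed at five metres can log plenty of good measurements, raise no warnings and still read low. We would need your harvest report and the camera's records to confirm that.

First, check the comparison itself. If 4.6 kg was a weekly average, growth before feeding stopped could explain roughly 50 to 150 g. Ask the processor which conversion they used, too, because 4.2 kg gutted becomes 5.0 kg live at an 84% yield but about 4.8 kg at 88%. Confirm that their figure covers the whole pen, as a partial or graded harvest can favour large fish.

Next, compare the two weight distributions on the same live weight basis. If they span a similar range but the camera shows too few heavy fish, that points to sampling, and repositioning is the fix. If the whole curve is shifted down, including the lightest fish, measurement bias becomes more likely, since a length error of under 3% is enough to produce this gap. In that case, clean the lens ports and ask us to review the calibration.

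For the next pen, run the camera for two or three days each at about three, five, eight and twelve metres, as the net allows, covering both feeding and non-feeding hours. If mean weight changes with depth, combine the estimates according to where most of the fish swim, using an echosounder if you have one. Then project growth forward to the last feeding day.

If you must commit sooner, weigh 150 to 200 fish from a deep, well-mixed sweep and compare that with your feed-based estimate. We would not simply add 8%, because the bias can change between pens and seasons. Where possible, agree a price by weight band, settled on the processor's figures.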